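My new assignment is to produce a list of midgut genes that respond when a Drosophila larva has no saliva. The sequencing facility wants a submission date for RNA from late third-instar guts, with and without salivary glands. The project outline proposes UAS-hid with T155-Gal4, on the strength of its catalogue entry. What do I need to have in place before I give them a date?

I need living glandless larvae, and T155-Gal4 with hid gives no survivors. The third-chromosome, GawB-derived hsp70-Gal4, never heat-shocked, gives larvae without detectable glands that can pupariate, so I will start there, using fresh yeast paste at 25°C.

One cross, to UAS-GFP.nls alone, will check for expression elsewhere, especially in the gut. Including hid could wipe out that evidence. A second, to hid plus the reporter, will confirm gland loss and survival with my stocks. I will replace T155 now and give the facility a date when both crosses pass.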